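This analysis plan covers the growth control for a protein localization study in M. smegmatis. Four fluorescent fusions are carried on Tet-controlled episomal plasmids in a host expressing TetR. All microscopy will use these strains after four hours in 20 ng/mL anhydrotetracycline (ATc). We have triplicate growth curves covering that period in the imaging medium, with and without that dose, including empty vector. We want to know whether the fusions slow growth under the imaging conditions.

The natural first step is to compare induced and uninduced growth, and here it is sufficient. That comparison can mislead when the aim is to decide whether a gene can inhibit growth at all, because ATc may leave some TetR repression in place. Our question concerns only the expression reached during imaging, which these cultures reproduce.

We will therefore fit exponential growth rates, divide each induced rate by its uninduced counterpart, and compare the ratios with empty vector's. We will report confidence intervals and state the dose and duration alongside each conclusion.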